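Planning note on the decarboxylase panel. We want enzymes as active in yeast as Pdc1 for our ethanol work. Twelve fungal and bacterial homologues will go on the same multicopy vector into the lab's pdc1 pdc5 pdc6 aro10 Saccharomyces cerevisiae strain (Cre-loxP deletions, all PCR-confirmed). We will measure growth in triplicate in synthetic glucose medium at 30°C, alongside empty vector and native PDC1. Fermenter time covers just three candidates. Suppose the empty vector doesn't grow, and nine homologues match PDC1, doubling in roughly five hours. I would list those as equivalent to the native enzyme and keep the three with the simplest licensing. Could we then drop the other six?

The empty vector's failure tells me growth depends on the introduced decarboxylase, so all nine are functional. But five hours bothers me. Healthy yeast doubles in roughly two hours or less in synthetic glucose at 30°C, and native PDC1 should restore much of that. Ten different enzymes landing on the same slow rate suggests a shared limit.

Could that be the vector? Multicopy expression imposes a burden, though I would be surprised if it alone halved growth. It can also supply enough of a weak enzyme to hide its weakness. Losing ARO10 should cost little here, and poor expression of foreign genes would not explain why PDC1 is slow too.

Then there is the strain construction. Each Cre-loxP deletion leaves a loxP site, and later rounds of Cre can recombine those scars as well as excise the marker. Four deletions give opportunities for rearrangement, and PCR showing that the genes are absent does not establish that the chromosomes are otherwise intact. An impaired host is therefore plausible, although I cannot identify the cause from these data. Whatever sets the ceiling, any enzyme able to support that modest flux would tie with Pdc1, even if it were several times less active. Triplicates would only measure the ceiling more precisely.

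I think it likely that this assay cannot rank the nine, so I would list them as complementing and keep the other six for now. Before allocating fermenters, I would measure pyruvate decarboxylase activity in extracts of all nine alongside PDC1, at physiological and saturating pyruvate. Licensing can then decide among those that really match.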